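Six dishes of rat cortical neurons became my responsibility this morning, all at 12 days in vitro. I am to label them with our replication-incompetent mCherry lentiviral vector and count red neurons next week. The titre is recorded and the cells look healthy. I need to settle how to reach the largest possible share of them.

These neurons have had time to wrap themselves in hyaluronan, which probably blocks some incoming particles. Plain vector would therefore miss cells I could reach. I'll make fresh bovine testicular hyaluronidase in complete medium, 90 U/mL, and add it warm as one-third of the final volume, together with the vector. Then I'll leave both for 48 hours minimum. That 30 U/mL should turn more neurons red without evident cell loss, though overdosing kills. Since the method is only lightly tested, I'll withhold enzyme from sister dishes and compare coverage and survival.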